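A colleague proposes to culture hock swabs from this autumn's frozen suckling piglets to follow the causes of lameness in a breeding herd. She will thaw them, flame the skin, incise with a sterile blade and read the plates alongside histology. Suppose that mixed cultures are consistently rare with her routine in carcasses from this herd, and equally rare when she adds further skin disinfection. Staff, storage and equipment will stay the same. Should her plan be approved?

Yes. Ordinarily I would ask for 70% alcohol ahead of a 2–4 second flame, because flaming alone leaves roughly two thirds of joint swabs from thawed piglets mixed, and the combination about halves that. In her hands, though, mixed growth is already rare in this same material, and extra disinfection makes no difference. Whatever the reason, the problem that alcohol would address is absent. She is also reading cultures against tissue lesions, so she won't be equating growth with arthritis. I would approve the plan as written, with flame alone.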